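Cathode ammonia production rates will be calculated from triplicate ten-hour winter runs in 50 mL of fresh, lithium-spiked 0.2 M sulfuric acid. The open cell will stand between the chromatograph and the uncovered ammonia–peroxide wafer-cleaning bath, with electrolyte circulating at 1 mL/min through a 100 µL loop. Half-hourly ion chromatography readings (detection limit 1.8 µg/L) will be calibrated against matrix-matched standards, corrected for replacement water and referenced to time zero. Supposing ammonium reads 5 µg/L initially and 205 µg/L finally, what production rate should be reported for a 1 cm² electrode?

A rise of 200 µg/L in 50 mL is 10 µg of ammonium, or about 0.55 µmol. Over ten hours, that is an apparent rate of 1 µg h⁻¹ cm⁻², or 1.5 × 10⁻¹¹ mol s⁻¹ cm⁻².

Assigning this to the cathode requires uptake from air to be much smaller. Sulfuric acid traps ammonia almost irreversibly, and this cell will stand open beside a bath that releases it. Assuming roughly 10 cm² of exposed liquid and a transfer velocity of 0.3 cm/s, the acid would strip about 0.1 m³ of air per run. Only around 0.1–0.2 ppm ammonia would then supply the entire signal, and air near an uncovered bath could easily exceed that.

Subtracting time zero removes only the ammonium present initially, and matrix-matched standards only correct the instrument response. Steady absorption would give a linear rise that could repeat across all three runs, just as synthesis would.

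The cell will therefore be sealed, moved away from the bath and supplied with acid-scrubbed gas. Ten-hour open-circuit and argon-fed electrolysis blanks will be run alongside, and any excess over them will be checked using purified nitrogen-15-labelled feed.

No cathodic production rate should be reported from the open-cell runs. They would show only that 10 µg of ammonium accumulated, possibly all of it from the room air.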